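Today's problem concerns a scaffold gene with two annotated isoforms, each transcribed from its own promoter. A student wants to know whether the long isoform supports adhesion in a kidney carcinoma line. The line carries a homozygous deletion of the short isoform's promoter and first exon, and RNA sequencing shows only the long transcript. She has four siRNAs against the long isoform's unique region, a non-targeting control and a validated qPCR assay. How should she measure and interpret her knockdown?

Begin by asking what these cells actually express. When several isoforms are present, an siRNA against one often pushes the others up or down, and you have to measure them all to know what you changed. Here, though, the short isoform's promoter and first exon are gone from every copy, and only the long transcript is made. There is no second isoform to fall and no promoter from which it could rise. So she can run an ordinary knockdown.

First, she transfects each of the four siRNAs separately, with the non-targeting control at the same concentration. She sets up parallel wells for RNA and for adhesion.

Second, she harvests RNA at a fixed time, say 48 hours, and runs her qPCR assay alongside a stable reference gene.

Third, she subtracts the reference Ct from the target Ct in each sample to obtain ΔCt. Subtracting the control's ΔCt gives ΔΔCt, and the fraction remaining is 2^(−ΔΔCt). A ΔΔCt of two, for instance, would mean that a quarter remains, which is 75% knockdown. That one number describes what happened to this gene's RNA, and there is no isoform ratio to calculate.

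Fourth, she repeats the experiment in three independent transfections. If she has a good antibody, she also confirms that the protein has fallen by the time she measures adhesion.

Finally, she compares adhesion with knockdown across the four siRNAs. They will probably differ in potency, and any of them could affect unrelated genes, so she looks for agreement among all the effective ones. Rescue with an siRNA-resistant construct would strengthen the case.

If adhesion consistently drops with the transcript and returns with rescue, she can draw the straightforward conclusion that the long isoform supports adhesion in this line.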